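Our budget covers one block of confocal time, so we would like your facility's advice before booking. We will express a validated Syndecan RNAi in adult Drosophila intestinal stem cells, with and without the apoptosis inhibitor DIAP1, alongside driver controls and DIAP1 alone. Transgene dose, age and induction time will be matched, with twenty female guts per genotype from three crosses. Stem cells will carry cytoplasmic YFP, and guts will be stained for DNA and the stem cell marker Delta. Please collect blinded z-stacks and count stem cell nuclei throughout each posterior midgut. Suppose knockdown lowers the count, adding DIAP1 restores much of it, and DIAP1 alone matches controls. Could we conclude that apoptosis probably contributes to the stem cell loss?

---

Adding a second transgene can mimic rescue if it competes for the driver and weakens the RNAi. Here transgene dose is matched, as are age and induction time, so the knockdown should be comparable with and without DIAP1. Dilution of the driver is therefore an unlikely explanation for the recovery.

DIAP1 might instead raise stem cell numbers independently, offsetting a loss that has nothing to do with death. A general increase should also appear with DIAP1 alone, yet that group matches controls. Its effect thus emerges when Syndecan is depleted, as expected if depletion activates the caspases that DIAP1 inhibits. Caspases do have roles outside cell death, and some cells could be lost through differentiation or detachment. Those possibilities would undermine a claim that apoptosis is the proven or only cause, but they leave room for a probable contribution.

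The count could also mislead if the restored cells were not stem cells. YFP can persist in differentiating daughters, but Delta staining helps separate these from stem cells, and the DNA stain reveals large polyploid enterocyte nuclei. Blinded stacks through the whole posterior midgut avoid selective fields and density changes caused by gut shrinkage, while twenty guts from three crosses give reasonable replication for a substantial effect.

Nuclei might not correspond exactly to cells if knockdown disturbs division and leaves some with lobed or doubled nuclei. However, cytoplasmic YFP shows the cell body around them, and the same defect would arise in both knockdown groups. For it to inflate the count mainly with DIAP1, the abnormal cells would most plausibly have to survive when caspases are inhibited and disappear otherwise. That would change the apparent size of the rescue while still pointing to apoptosis.

The proposed pattern would support, with reasonable confidence, the conclusion that apoptosis probably contributes to stem cell loss after Syndecan knockdown. The design fits that claim, and the confocal block can be booked as planned.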